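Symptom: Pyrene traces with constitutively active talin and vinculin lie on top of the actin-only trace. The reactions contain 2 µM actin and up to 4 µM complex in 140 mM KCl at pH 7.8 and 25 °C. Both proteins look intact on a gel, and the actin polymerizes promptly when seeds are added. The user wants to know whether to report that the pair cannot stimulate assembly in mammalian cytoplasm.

Overlapping traces can arise when salt alone is raised to cellular levels. Salt weakens electrostatic binding, while the warmth and lower pH that favor assembly are missing. Rerun at 37 °C in 100 mM KCl, with the pH adjusted to 7.0 at that temperature. Because seeds verify only the actin, also test the complex at 25 mM KCl, pH 7.8 and 20 °C. Divide each maximum slope by its matching actin-only slope. If neither ratio exceeds one, suspect the preparation or activation. Activity at 140 mM is unestablished, so test that separately, warm and at pH 7.0.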